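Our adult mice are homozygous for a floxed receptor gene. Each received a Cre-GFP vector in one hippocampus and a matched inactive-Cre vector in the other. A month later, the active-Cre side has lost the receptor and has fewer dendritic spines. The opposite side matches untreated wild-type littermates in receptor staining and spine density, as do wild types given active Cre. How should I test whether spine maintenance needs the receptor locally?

Use an ordinary paired analysis. A floxed allele can mimic a local knockout when its insertions cripple the gene everywhere without Cre. Here, the opposite hippocampus carries the same two alleles and has normal protein and spines, which excludes that explanation. Count spines blind, average them within each hemisphere, and subtract the control value from the deleted value for each mouse. Report the mean difference, its confidence interval and a paired t-test. A consistent reduction supports a requirement in the transduced region, which you can outline from the GFP.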